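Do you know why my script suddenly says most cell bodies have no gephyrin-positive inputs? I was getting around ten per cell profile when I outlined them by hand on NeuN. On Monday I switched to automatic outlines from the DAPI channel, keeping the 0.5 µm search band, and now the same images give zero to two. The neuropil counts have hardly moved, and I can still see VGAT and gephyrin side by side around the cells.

Your script is almost certainly searching around the nucleus now. DAPI outlines the nucleus, whereas NeuN also fills much of the surrounding cytoplasm, so your 0.5 µm band mostly sits inside the cell. It catches synapses only where the nucleus comes close to the membrane, which explains both the zero to two inputs and the steady neuropil counts.

To confirm it, overlay the band on NeuN, VGAT and gephyrin for a few cells. You should see the pairs lying outside it.

The fix is to segment on NeuN. Keep the DAPI nuclei as seeds and grow them to the NeuN boundary with a seeded watershed, or use IdentifySecondaryObjects in CellProfiler. Smooth lightly, fill holes, and discard NeuN-negative nuclei, since glia and endothelial cells are probably adding zeros too. Cellpose on the NeuN channel is a good alternative if cells touch or staining is uneven. Avoid simply widening the band or dilating the nuclei, because cytoplasm thickness varies and you would collect neuropil synapses.

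Test the new masks on twenty or so cells you outlined by hand, comparing perimeter and input count cell by cell. Once you're back around ten, rerun everything processed since Monday, and have the script save an outline overlay for each image so that bad masks are easy to spot.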